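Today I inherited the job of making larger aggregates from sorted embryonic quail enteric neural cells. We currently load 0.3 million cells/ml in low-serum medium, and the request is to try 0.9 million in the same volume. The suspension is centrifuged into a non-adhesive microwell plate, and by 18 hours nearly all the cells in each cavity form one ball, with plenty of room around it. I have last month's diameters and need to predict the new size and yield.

I will multiply the old diameter by the cube root of three, about 1.44, assuming similar packing. Higher density can give smaller, more numerous aggregates when these cells rotate freely in suspension, where the number of clusters is free to change. Ours are spun into cavities that each make one ball, so the plate fixes the number and extra cells add volume. Ordinary scaling is the right prediction. I will plan on the same yield, with diameters roughly 44% greater, and measure them at harvest as usual.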